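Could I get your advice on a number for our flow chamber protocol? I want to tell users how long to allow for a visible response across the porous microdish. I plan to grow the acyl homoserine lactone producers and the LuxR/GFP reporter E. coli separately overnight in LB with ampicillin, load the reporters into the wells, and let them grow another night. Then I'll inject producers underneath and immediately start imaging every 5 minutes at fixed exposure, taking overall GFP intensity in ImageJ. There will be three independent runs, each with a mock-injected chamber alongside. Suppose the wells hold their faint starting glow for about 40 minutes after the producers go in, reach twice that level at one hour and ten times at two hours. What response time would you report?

I'd report a visible response at about one hour after producer injection, defined as twice the starting fluorescence, and tell users to allow two hours for a strong signal.

My first thought is whether growth alone could do this, since uninduced reporters make a little GFP and you're measuring total intensity. That would take roughly ten times as many cells within 80 minutes, or a doubling every 24 minutes. E. coli can manage that in fresh, well-aerated broth, but these cells have already spent a night filling their wells and have little room for three more doublings. So growth won't account for the rise, and your mock chambers will show whatever small drift it contributes.

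The timing also makes sense for induction. The overnight producer culture should already contain signal, which crosses the thin porous base quickly, and GFP then needs tens of minutes to be made and mature. I'd write, "Fluorescence starts rising after about 40 minutes, doubles by one hour and reaches about ten times baseline by two hours."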